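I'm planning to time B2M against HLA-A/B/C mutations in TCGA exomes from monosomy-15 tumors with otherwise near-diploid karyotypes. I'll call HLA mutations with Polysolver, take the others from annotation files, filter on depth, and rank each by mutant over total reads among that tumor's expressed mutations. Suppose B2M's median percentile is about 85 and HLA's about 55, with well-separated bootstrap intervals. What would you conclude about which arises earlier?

Your ranking treats read fraction as a clock, which requires comparable copy number at the two loci. B2M lies on chromosome 15, so it has one copy in these tumors, while HLA on chromosome 6 and most of the mutations you rank against have two.

That effect is large enough to explain your gap. At purity p, a clonal B2M mutation has an expected read fraction of p/(2−p), compared with p/2 for a clonal heterozygous HLA mutation. At 60% purity, that is 0.43 versus 0.30, even if both are in every cancer cell. B2M would rank near the top while HLA sat amid the diploid mutations, much as you describe. Depth filtering and bootstrapping leave this bias intact. Polysolver's allele-specific alignment could also shift HLA fractions relative to the annotation files, though less predictably.

You therefore can't conclude which arises earlier, because monosomy alone is the likeliest explanation. Convert comparably counted reads to cancer cell fractions using purity, local copy number and mutation multiplicity, then compare clonal and subclonal status, ideally in tumors carrying both mutations. I would expect the gap to shrink substantially or disappear. If both prove clonal, these data will generally leave their order unresolved.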